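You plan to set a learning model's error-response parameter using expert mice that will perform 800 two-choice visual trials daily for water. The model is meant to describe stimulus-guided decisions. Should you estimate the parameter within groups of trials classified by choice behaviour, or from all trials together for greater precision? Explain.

**Model answer.** A common estimate assumes that all trials are alike. If they are not, one subgroup's effect is diluted or offset by the others. Thus a fracture calculator that lumps all old fractures together understates the risk following a vertebral one.

Here the relevant subgroup is engaged trials. Disengaged mice stick to one side and generate a disproportionate share of errors, so pooling could give the model a repeating rule when engaged mice actually switch.

Classify first, using a hidden-state model (GLM-HMM) as the primary analysis. Compare one to four states on held-out sessions, and take the parameter from trials with over 0.8 probability of engagement, preserving the original lags. Check these for residual contamination, seen as positive error weights that stay level across lags or repetition that strengthens with consecutive errors.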